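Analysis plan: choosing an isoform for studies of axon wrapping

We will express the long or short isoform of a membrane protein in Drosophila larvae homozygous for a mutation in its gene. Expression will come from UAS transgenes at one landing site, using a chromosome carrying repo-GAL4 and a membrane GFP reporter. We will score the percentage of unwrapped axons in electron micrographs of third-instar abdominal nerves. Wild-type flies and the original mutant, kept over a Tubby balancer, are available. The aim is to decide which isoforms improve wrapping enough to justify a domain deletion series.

A quick comparison with the original mutant could lead us to discard a working isoform. A repo-GAL4 chromosome can worsen a mutant's nervous system phenotype by itself, and equal amounts of worsening and rescue would look like no change. Whether this happens for wrapping in our mutant is unknown, so the baseline will carry the driver.

1. The reference group, D, will be homozygous mutants with one copy of the driver and reporter chromosome. Each rescue group, R, will have that same chromosome plus one isoform transgene. This match matters most, because it keeps the comparison valid whatever might cause a driver effect.

2. We will also collect wild-type larvae, W, and mutants carrying each UAS transgene without the driver. Comparing the latter with the original mutant will test for leaky expression.

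3. We will exclude Tubby larvae from all groups, since that marker can itself alter a mutant's nervous system morphology. Stage, fixation, nerve position and imaging will be matched.

4. We will score coded images and average the nerves within each larva, treating the larva as the unit of analysis.

5. For each isoform, we will report D − R, the fall in the mean percentage of unwrapped axons, with a 95% Welch confidence interval. We will calculate the fraction rescued as (D − R)/(D − W).

6. We will describe partial rescue as improvement in driver-carrying mutants, since it could reflect correction of a driver contribution alone.

7. Any confirmation with a second driver will have its own D group and will allow for that driver's other sites of expression. For instance, gcm-GAL4 also acts in hemocytes and cannot by itself place the effect in glia.

Before decoding the images, we will fix the smallest improvement worth pursuing. An isoform will advance to the deletion series if its confidence interval for D − R lies above that value.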